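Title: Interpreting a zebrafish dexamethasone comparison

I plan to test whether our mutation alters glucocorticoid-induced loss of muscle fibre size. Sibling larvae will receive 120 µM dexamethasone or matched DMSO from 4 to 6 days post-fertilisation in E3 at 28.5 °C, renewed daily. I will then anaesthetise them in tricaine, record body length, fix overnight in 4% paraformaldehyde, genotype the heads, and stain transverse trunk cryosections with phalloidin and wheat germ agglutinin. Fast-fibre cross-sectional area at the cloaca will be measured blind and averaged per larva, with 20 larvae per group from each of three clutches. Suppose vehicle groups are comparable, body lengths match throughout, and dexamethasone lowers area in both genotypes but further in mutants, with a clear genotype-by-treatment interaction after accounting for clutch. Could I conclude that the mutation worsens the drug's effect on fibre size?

Picture a larva entering the drug at four days. It absorbs dexamethasone from the water while using up its yolk, and its muscle fibres are still growing. Over the next two days, glucocorticoid signalling can slow protein synthesis and increase breakdown. Either would leave smaller fibres, so the endpoint cannot separate atrophy from restrained growth, but your claim about fibre size does not require that distinction.

Could the larva experience less drug than we intend? The dose is roughly 47 mg per litre, which is plausible in solution with DMSO, and daily renewal limits depletion. Mutants might absorb more or clear it more slowly, but that would be one route by which the mutation worsens the effect. It would matter only if we claimed that the muscle itself was more sensitive.

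Next we ask whether mutants are simply smaller or delayed, particularly as the yolk runs low. Comparable vehicle groups and matching body lengths argue against both. Similar starting areas also make it unlikely that the interaction merely reflects our choice of absolute rather than proportional loss.

Now we follow the larva through collection. Minutes in tricaine may change signalling, but should not undo two days of structural change. Fixation and freezing can shrink fibres, although that artefact would have to affect treated mutants selectively to create this pattern. Genotyping after fixation means the siblings are handled without knowledge of genotype. Sectioning at the cloaca fixes the anatomical level, wheat germ agglutinin outlines the fibres, and phalloidin identifies their contractile contents. Averaging per larva and accounting for clutch then keeps the comparison at the right level.

I would go ahead as planned. Given the results you describe, I am fairly confident you could conclude that the mutation worsens the dexamethasone-induced reduction in fast-fibre cross-sectional area at this dose and stage. The risk that handling or general stunting explains the interaction looks low, and none of these concerns warrants a change.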